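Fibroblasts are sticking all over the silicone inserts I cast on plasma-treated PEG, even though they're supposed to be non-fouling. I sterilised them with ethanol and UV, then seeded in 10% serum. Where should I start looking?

Start by checking whether the inserts carry a PEG-like surface before sterilisation. My best bet is that little was anchored to the silicone, since loose PEG wets beautifully but washes away in ethanol or medium.

Soak spare inserts in water overnight, then compare water contact angles after no sterilisation, ethanol alone, UV alone and both. Include plain silicone, and make sure you are testing and seeding the face cast against the PEG.

If even the unsterilised insert reads around 100° or more, transfer failed, so check the PEG depth before trying longer deposition. Keep it to about 20 to 30 μm at most, since the wrinkled skin probably needs to rest on the dish floor to survive casting. Spin it on, or flood the dish and drain it inverted until the remainder weighs 2.2 to 3.4 mg/cm². Look for a closed, matt skin before casting.

If the angle rises only after sterilisation, drop the offending step: ethanol can swell silicone and crack the film, while UV can oxidise PEG. Cells growing along lines suggest cracks.

If everything stays wettable, suspect the chemistry, because many hydrophilic surfaces bind serum proteins and support cells. Compare fluorescent fibrinogen adsorption before and after sterilisation. High binding on both suggests too little intact PEG character, so lower the plasma power or deposit from an ether monomer such as diglyme. A good coating should cope with 10% serum.

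To keep experiments moving, soak plain, hydrophobic silicone in sterile 1% Pluronic F-127 for an hour and rinse with PBS. That usually keeps cells off for several days.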